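Carbon-13 feeding is supposed to show which molecules a cell makes. In trypanosomes grown with serum, fatty acids stay at background despite active synthesis, probably because a large, partly scavenged stock dilutes the label. Radioactive carbon reveals the activity. A blank result for a mixture need not hold for each ingredient.

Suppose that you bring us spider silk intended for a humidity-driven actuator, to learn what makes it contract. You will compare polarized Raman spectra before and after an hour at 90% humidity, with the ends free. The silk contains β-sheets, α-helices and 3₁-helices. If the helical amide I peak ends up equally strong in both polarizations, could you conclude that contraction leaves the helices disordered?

This too would be a blank from a mixture, in which one ingredient can obscure another. Your 1658 cm⁻¹ peak gathers both helix types, as the lipid extract gathers new and old molecules. The difference is that aligned α- and 3₁-helices polarize it oppositely, so greater sensitivity would not rescue a balanced signal. This probably occurs in one silk, and in yours it could lead you to credit contraction to disorder that isn't there.

Please request 1150–1750 cm⁻¹ in both states, and compare polarizations at 1266, 1241 and 1416 cm⁻¹ as well. If 1266 and 1416 remain clearly polarized, infer oriented helices, probably of both types. Polarization at 1241 alone is inconclusive because sheets contribute there. We support a description of random orientation only when all the helical bands are isotropic within narrow uncertainties.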